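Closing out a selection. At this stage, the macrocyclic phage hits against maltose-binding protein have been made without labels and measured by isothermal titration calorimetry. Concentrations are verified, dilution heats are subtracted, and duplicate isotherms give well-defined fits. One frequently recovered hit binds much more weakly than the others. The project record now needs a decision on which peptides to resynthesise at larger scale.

A hasty verdict of "possible dye artefact" would keep a poor binder alive. That doubt belongs to hits measured with one label position, even the position that tolerated phage fusion. These calorimetry samples carried no label, so proceed normally.

1. Rank the peptides by fitted Kd, because the values already describe the free molecules.
2. Retire the weak hit, since frequent recovery can reflect avidity and does not establish tight binding.
3. Scale up the strongest without comparing dye positions, as that comparison could not improve this ranking.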